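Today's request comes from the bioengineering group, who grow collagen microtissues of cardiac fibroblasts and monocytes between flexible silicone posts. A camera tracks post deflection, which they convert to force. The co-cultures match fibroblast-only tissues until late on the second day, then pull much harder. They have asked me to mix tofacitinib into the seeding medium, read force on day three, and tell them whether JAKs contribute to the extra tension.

A quick run could wrongly clear JAKs. Posts change the readout, but force still develops long after dosing, and an inhibitor that fails at seeding may work when added later.

I need tissues that stay drug-free for the first day. I will compare 1 µM tofacitinib at 0 h, the same dose at 24 h without a medium change, and matched vehicle, checking that the extra force has not yet appeared. The best hour is unestablished on posts, so I will also try 36 h. Delaying every inhibitor would be unsafe, since TGF-β blockade may work only early.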